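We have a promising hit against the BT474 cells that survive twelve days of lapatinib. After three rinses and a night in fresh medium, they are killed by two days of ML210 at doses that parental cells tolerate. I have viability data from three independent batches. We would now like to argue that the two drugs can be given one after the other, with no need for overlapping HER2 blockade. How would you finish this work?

Announcing single-agent killing now could credit ML210 with an effect that needs HER2 to be blocked as well. A kinase can remain inhibited after its drug has left the medium. Whether that happens in your preparation is unknown, so measure it.

Rinse and replate as before, and blot phospho-HER2 and total HER2 at 0, 1, 3, 7 and 15 days, making sure you cover the start and end of ML210 exposure. Include parental cultures and survivors that never left lapatinib. From the phospho/total ratios, calculate (washed − on-drug)/(parental − on-drug). A value near one indicates recovery. Restored phospho-AKT is insufficient because it can come from bypass signalling.

At the earliest recovered time, test ML210 with and without lapatinib, and confirm that the cells still tolerate lapatinib. Run parental, on-drug and freshly washed cells alongside, with starting counts for each.

If ML210 alone kills while HER2 is active, your argument has support. If killing needs lapatinib added back, that points to a combination effect. If tolerance and ML210 sensitivity have faded together, the question stays open, because the cells may have left the persister state.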